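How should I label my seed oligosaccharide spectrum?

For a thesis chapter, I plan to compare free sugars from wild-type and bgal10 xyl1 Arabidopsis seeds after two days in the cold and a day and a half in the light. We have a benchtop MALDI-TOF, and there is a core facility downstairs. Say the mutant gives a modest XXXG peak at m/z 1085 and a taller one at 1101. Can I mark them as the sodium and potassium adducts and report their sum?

Best answer: Don't sum them on that evidence. Germinating bgal10 xyl1 seeds give extracts containing oxidized XXXG, which has an extra oxygen on a glucose. Its sodium adduct is at 1101.333, and the potassium adduct you have in mind is at 1101.312. Your benchtop instrument will show one peak for either or both, so the sum could combine two different compounds.

Here is how to sort it out.

1. Prepare the extracts with no glycanase, bringing them to 70% ethanol. Include wild-type seeds spiked with unmodified XXXG before grinding, to see whether your workup oxidizes it.
2. Spot an aliquot again with excess sodium. If 1101 is due to potassium, it should shrink against 1085. If it holds up, take the extract downstairs.
3. Ask for size-exclusion LC in 50 mM ammonium formate with 0.1% formic acid, feeding high-resolution MS in negative mode.
4. Give the facility two [M−H]⁻ targets, 1061.341 for ordinary XXXG and 1077.336 for the oxidized form. Above all, don't omit the second. In this material, expect 1061 to be faint and 1077 to be stronger.
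5. Have them fragment 1077. Oxidized XXXG sheds 136 Da by cross-ring cleavage, where you would normally see 120 Da, leaving 941. It also gives 131, 149, 293, 353 and 647.
6. Integrate each compound on its own, and divide by sucrose if that stays steady between samples.

When you write up, don't convert the two signals into molar percentages without standards, because the oxidized sugar may ionize far better. Describe it as present in the extract, too. A seed oxidase could be responsible, but so could the extraction.

If the figure is due before you can run the checks, label 1101 as "XXXG potassium adduct, oxidized XXXG sodium adduct, or a mixture" and leave it out of your unmodified XXXG value.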